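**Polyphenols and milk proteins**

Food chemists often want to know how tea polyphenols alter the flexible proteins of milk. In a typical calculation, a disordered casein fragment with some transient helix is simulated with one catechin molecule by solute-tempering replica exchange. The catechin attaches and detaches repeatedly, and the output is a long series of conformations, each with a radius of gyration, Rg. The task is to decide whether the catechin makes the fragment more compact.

Frames in which a ligand happens to be detached need not reproduce the ligand-free (apo) ensemble. They should at full equilibrium in a large box, but in practice they can be about 1 Å more expanded despite passing convergence checks. Using them as the baseline can create all of an apparent compaction. How widely this occurs is not established, so check each system.

Run the fragment alone, matching the force field, box, temperature ladder and approximate length. In the catechin simulation's unscaled replica, select bound frames with a 6 Å heavy-atom cutoff. Report ΔRg = Rg(bound) − Rg(apo), combining blocking errors in quadrature, and report the unbound–apo mismatch beside it. A ΔRg within error means no detectable change in mean size.

Compact helical states can nevertheless gain population. Calculate Sα, a smooth count of helical six-residue windows, and plot F = −RT ln P(Rg, Sα) for both ensembles. Compare the fraction lying just beyond the main apo minimum in Sα and within the compact basin in Rg, varying both boundaries to test robustness.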